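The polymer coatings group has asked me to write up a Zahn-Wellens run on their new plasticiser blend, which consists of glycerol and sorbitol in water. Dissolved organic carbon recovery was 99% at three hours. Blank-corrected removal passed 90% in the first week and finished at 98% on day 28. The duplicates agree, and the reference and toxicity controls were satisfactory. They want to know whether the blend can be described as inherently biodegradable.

Before signing, I should ask whether the carbon could have left solution without being consumed. That happens when a polymer or another sorbing chemical ends up on sludge or glass, sometimes as fragments formed well after the three-hour sample. For such a material I would want oxygen uptake measured in the same bottles.

This sample contains only glycerol and sorbitol, though. Both are small, uncharged and very hydrophilic, with no appreciable tendency to sorb or evaporate. They feed into ordinary central metabolism, and there is no chain to release sticky fragments. Carbon leaving the liquid here is carbon that the microbes have used.

So the usual reading holds, and I see no reason to order respirometry. I'll calculate removal as 100 × (1 − final blank-corrected DOC/three-hour blank-corrected DOC), attach the curve and controls, and report that the blend is inherently biodegradable, with 98% DOC removal in 28 days. I'll make clear that this covers the plasticiser as supplied, since the coatings it goes into were not tested.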